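S100B fills an astrocyte's cell body, which makes it a pleasure to count in mouse brain sections. Toward the sides of the corpus callosum, however, many astrocytes don't carry it. They drop out of the tally, however crisp the labelled cells look.

Users counting microglia in mixed rat cultures face a related difficulty. IB4 lectin marks the round cells strongly but can barely distinguish the branched ones from their surroundings. An Iba1 antibody reveals both. In each case, good staining of one subset conceals poor coverage of the rest.

Keep these in mind when booking our blot scanner for a job like this.

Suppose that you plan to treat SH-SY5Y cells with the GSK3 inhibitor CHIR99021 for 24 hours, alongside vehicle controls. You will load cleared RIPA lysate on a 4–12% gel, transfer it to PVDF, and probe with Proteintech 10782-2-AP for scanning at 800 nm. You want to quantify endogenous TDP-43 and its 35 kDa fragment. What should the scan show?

Expect a clear, largely unchanged 43 kDa band, the counterpart of the well-stained cells. The fragment may go the way of the uncounted ones, appearing faintly or not at all even with vehicle. You would then report no effect, although this treatment can remove more than half of it.

The microscopy tells us where to look, but offers no mechanism. For reasons unknown, 10782-2-AP can miss the basal fragment despite an overlapping immunogen. Longer scans also raise background and may not rescue it.

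We recommend starting with Abcam ab57105, diluted 1:1,000 and left overnight at 4°C. It is a mouse antibody, so bring an anti-mouse secondary. Experience elsewhere is mixed, so first scan a vehicle sample and check that less than half of its fragment signal would still be measurable. Then collect four to six biological replicates, and quantify each band from an image in which it is unsaturated.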